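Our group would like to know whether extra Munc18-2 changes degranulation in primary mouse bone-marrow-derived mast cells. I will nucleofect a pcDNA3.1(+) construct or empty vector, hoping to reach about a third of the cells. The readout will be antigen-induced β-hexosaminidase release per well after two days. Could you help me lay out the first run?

Two thirds of the cells in each well will lack your construct, so a real change could escape detection. In electroporated RBL-2H3 cells, one day of G418 raises expressers from around half to around nine tenths and can expose such changes. That probably reflects removal of untransfected cells, perhaps with higher expression per cell. Whether it carries over to primary cells at your efficiency is unsettled, so make the first run a test.

Confirm mammalian neomycin resistance in both plasmids and prepare at least twice your usual cells. Divide each transfection in two. Give one dish of each 0.6 mg/ml G418 from 24 to 48 hours, treating that dose as a starting point. Then count survivors, measure the construct-positive fraction, and assay equal viable numbers in replicate, with and without antigen.

Compare each construct dish with its matching control. If enrichment is poor, titrate the drug or improve nucleofection before trusting a negative. Drop G418 if the effect is clear without it, and adopt it if the effect is clear only with it.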